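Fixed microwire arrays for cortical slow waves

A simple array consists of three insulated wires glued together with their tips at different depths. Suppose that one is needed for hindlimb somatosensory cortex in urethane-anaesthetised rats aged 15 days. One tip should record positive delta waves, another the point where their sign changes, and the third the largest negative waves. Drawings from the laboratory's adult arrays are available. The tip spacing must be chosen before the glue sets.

Cut the wires for the animal's age, with provisional tips at 200, 850 and 1,550 µm below the pia. The outer two depths are anatomical estimates for layers II and VI.

Adult drawings mislead because adult delta reverses near 400 µm and is most negative in layer V. At postnatal days 14–16 it reverses gradually at about 750–900 µm, in layers IV–V, and is most negative in layer VI. The layers are already about adult thickness, but middle-layer synaptic currents are immature, so a deep generator dominates. A tip at 400 µm therefore records positive waves, and shrinking the design increases the error.

Before gluing, record several age-matched pups with a linear probe spanning the cortex, referenced to a neck wire. Calculate mean squared voltage at 0.5–3 Hz against depth from the pia. Find the trough, confirm opposite signs on either side, and put the middle tip at the median trough depth across animals. Expect a broad minimum and note its spread. These targets rest on few animals, so other preparations need their own profiles.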